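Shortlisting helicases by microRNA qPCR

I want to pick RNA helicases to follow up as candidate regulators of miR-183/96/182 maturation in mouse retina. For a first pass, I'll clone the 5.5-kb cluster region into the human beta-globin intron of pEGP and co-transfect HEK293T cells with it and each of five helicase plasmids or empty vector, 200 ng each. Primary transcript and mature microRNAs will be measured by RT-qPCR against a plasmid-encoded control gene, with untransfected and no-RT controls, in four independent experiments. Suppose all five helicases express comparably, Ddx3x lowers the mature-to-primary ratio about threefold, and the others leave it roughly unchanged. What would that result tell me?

The beta-globin intron does more than carry the insert: it places the hairpins in RNA that is being spliced. A helicase that altered splicing or intron turnover could therefore change the ratio indirectly. However, many natural microRNAs are intronic, Drosha can crop them without waiting for splicing, and 5.5 kb preserves ample native flanking sequence. Every well also receives the same construct. An artefact would require a threefold, Ddx3x-specific effect on the host intron, which is possible but less likely than an effect on the microRNA pathway.

The plasmids and transfection reagent also have side effects. Plasmid DNA surviving extraction is a template for the primary transcript assay, but it would have to supply about two thirds of the signal selectively in Ddx3x samples, which the no-RT controls would reveal. Reagent stress and promoter competition are shared with the other four helicases, while the control gene cancels out of the ratio. Untransfected cells establish the contribution from endogenous human microRNAs.

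The overexpressed protein itself can affect translation and promote stress granules, so Ddx3x could act indirectly or change RNA stability. Comparable expression of four inactive helicases argues against simple protein burden, although it cannot establish direct action. The two measurements should therefore also be inspected separately. Less mature microRNA with steady or increased primary transcript fits inhibited processing, whereas increased primary transcript with unchanged mature microRNA could reflect stabilization. Either would merit follow-up in a first pass.

The result would identify Ddx3x as the candidate to pursue, as a probable negative regulator of miR-183/96/182 maturation in this reporter system. It would not yet establish direct binding or a retinal role, and the other four would be lower priorities rather than excluded. Sensible next steps are an ATPase-dead mutant, an unrelated microRNA in the same intron, and Ddx3x knockdown in retina with measurement of the endogenous cluster.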